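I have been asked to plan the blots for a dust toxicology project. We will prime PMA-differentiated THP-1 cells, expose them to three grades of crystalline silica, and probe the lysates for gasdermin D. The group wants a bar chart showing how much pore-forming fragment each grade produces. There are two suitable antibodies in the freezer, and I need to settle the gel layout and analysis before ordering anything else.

The usual approach would be to measure whatever appears near 30 kDa and trust it if both antibodies agree, but that only shows that I have a piece of gasdermin D of roughly the right size. In THP-1 cells infected with mycobacteria, two bands at 30–32 kDa pass that test, and just the upper one matches the pore-forming fragment. That pattern belongs to infection. I cannot assume that silica will reproduce it, or that silica will give a single band, so my starting point is a direct comparison with the real fragment.

I will set aside some differentiated cells and give them 100 ng/mL LPS for 4 hours, then 20 µM nigericin for 30 minutes. Their lysate will go on a 12% Bis-Tris gel next to the silica samples and matched cells that received no dust. If I need several gels, each gets its own reference lane, since alignment only counts within a gel.

After probing, I will take an exposure short of saturation and look across from the reference. Should each silica sample show one clean band at that height, routine densitometry will do. Should I see a pair, only the co-migrating member will be counted as the canonical N-terminal fragment, whether it sits above or below its partner. I will measure the partner separately and call it unassigned. Its position would tell me neither which protease made it nor whether it can form pores.

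I will then order the three grades twice, once by the matching band and once by the total. The total could exaggerate canonical cleavage, whereas the matching band could miss fragment that was altered after cutting, so the group should hear whether the order changes.

Showing that the dust kills through gasdermin D would take another experiment. My chart will be titled as cleavage, with the reference-matched band as the main bars and any unassigned band plotted beside them.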